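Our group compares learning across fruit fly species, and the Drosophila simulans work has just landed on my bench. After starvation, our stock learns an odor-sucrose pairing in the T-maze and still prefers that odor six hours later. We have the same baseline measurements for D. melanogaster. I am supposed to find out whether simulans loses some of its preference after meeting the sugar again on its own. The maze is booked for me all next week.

The natural plan is to repeat the maze's sugar step without odor. The trouble is that even melanogaster keeps its memory after that treatment, so an unchanged simulans score would say nothing about the species. In melanogaster, sucrose weakens the memory when it comes in a housing-type agar vial with no added odor. A novel odor blocks the loss. Vials also work after training in vials, so simply picking somewhere unlike the maze isn't a sound substitute.

The evidence is from a single laboratory, and I don't know that it carries over to simulans. I'll therefore run melanogaster alongside as a positive control.

Before and after training, both species will live at about 23°C and 60% humidity in 25 ml vials holding 3 ml of 1% agar and a strip of filter paper. I'll prepare matching exposure vials, lining half with dried sucrose paper and half with plain paper, and keep them clear of the odor bottles. I need sucrose itself, because ordinary food and arabinose don't weaken sucrose memory.

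At three hours after training, each group gets five minutes in its lined vial. I'll handle the groups together and swap their order each run. Then they return to sugar-free agar until the six-hour maze test.

The index is the count choosing the rewarded odor minus the count choosing the other, over the total. Two reciprocally trained sets average into one replicate, and I want at least ten per condition. Handled controls must retain their preference. For satiety, I'll include flies given five minutes of ordinary food and flies given sucrose three hours before training, expecting no drop in either.

If neither species responds, I'll suspect my containers or stray smells. If only melanogaster does, I can report that simulans resists under these conditions. I'll describe any decline as weaker memory expression, because choice scores can't establish erasure.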